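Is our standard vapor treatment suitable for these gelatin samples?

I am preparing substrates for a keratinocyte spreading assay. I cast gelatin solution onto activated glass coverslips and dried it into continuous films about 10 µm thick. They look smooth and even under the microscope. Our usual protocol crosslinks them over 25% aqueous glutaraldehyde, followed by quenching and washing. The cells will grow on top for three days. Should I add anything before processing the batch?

Your usual protocol is appropriate. Extra precautions matter when the gelatin is a thin electrospun mat that has to remain porous. Moisture in the chamber can swell those fine fibers and weld them together. In that case, it is worth spinning them onto a thick layer of polyvinylpyrrolidone fibers, which appears to take up the water, supports the mat during mounting, and then washes out.

You cast continuous films, so you have no fibers to weld and no spaces between fibers to lose. The glass already supplies the support. A soluble layer beneath your gelatin would only release it from the coverslip at the first wash.

Crosslink for your normal time in a closed container in the fume hood. Quench the remaining aldehyde with glycine, wash well in buffered saline, and equilibrate in medium before adding cells. As with any new batch, leave a spare coverslip in medium at 37 °C for three days to confirm that the coating stays intact and attached.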